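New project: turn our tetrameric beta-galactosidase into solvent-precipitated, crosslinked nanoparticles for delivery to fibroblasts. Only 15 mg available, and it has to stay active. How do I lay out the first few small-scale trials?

Find a solvent the enzyme survives first, then optimise crosslinking. Use 0.25 mg per trial, as 50 µL at 5 mg/mL. Assuming it is the E. coli enzyme, exchange into 10 mM phosphate, pH 7.5, with 1 mM MgCl2, avoiding Tris because it consumes glutaraldehyde.

- Spend 1.5 mg comparing cold acetone, ethanol and isopropanol at two and four volumes, added slowly with mixing. Check size, then pellet, redissolve and assay with ONPG against untreated enzyme. Aim for over 70% recovery.
- Spend 2 mg on the best solvent with 0.01, 0.03, 0.1 and 0.3% final glutaraldehyde, in duplicate, for an hour at 4 °C. Quench with glycine and wash. Choose the lowest dose that keeps particles intact overnight in PBS, ideally at 100 to 300 nm.
- Spend 3 mg on three 1 mg repeats, leaving over half your stock for cells.

Assay both pellet and supernatant to distinguish poor capture from inactivation, and rehearse the handling with BSA first.

If solvents kill activity or give clumps, try coprecipitating with a two- to fourfold mass of albumin. If crosslinking does the damage, try oxidised dextran or reducible DTSSP. DTSSP present during ethanol addition can enlarge particles, so try adding it after pelleting and resuspending them in buffer. Your enzyme may behave differently, so check size and recovery. If the unfixed particles redissolve, use the lowest early dose that preserves them.

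For the fibroblasts, include untreated and free-enzyme controls, and stain with X-gal near pH 7.4 to suppress endogenous activity. The E. coli enzyme works poorly at lysosomal pH, so uptake may exceed what activity suggests.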